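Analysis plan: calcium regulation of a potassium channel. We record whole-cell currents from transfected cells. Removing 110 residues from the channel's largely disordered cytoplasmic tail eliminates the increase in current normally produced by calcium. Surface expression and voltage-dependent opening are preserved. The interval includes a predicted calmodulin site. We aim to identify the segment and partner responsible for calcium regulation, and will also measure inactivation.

The natural first move is to credit the missing interval and calmodulin. However, removing so much tail could disable an intact neighboring element while sparing trafficking and gating. Initially, we will report only that the mutant is unresponsive.

Our primary analysis will use contiguous 15-residue deletions across the interval and both flanks, subdividing those that lose regulation. We will also trim the tail from each end, keeping it attached to the same channel core, to find the smallest responsive piece. Using calcium-evoked changes in current density from one batch, we will calculate (mutant − empty vector)/(wild type − empty vector) and its replicate variation.

A disabling small deletion inside the interval will support the original assignment. If only flanking deletions disable regulation, and that flank works without the interval, we will reassign it.

Because shortening alone could keep an element from reaching its target, every disabling deletion will receive same-length scrambled or unrelated replacements. Rescue will indicate a probable spacer, and failure a probable sequence requirement. Calcium regulation and inactivation will be classified separately.

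Only then will we test candidate partners using several small mutations that disrupt binding.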